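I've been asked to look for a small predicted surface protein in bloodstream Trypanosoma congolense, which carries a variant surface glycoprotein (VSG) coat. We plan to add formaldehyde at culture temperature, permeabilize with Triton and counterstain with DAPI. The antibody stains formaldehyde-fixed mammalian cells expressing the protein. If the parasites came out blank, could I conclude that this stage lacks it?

The obvious worry is that formaldehyde ruins the epitope, but the fixed mammalian cells answer that. What bothers me is inferring absence from binding on a crowded, cross-linked surface. A covered site gives the same darkness as a missing one. The lipid carrier ApoE, for instance, reads low with one blotting antibody until its sialic acid sugars are removed, possibly because they obstruct the site.

My obstruction would be VSG, and I might write off a protein that is there. In T. brucei, fixation at 37°C can erase staining beneath the coat, probably by linking VSG into a sheet, and Triton doesn't help. For T. congolense that's only a suspicion, but enough to make a blank inconclusive.

I'll chill half the cells first, in five volumes of ice-cold PBS with 10 mM glucose and 40 mM sucrose, wash at 4°C, and fix in 3% formaldehyde for 10 minutes at 0°C. Then I'll image both halves identically, with and without Triton. If warm fixation hides the protein, the cold half should stain even without detergent.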